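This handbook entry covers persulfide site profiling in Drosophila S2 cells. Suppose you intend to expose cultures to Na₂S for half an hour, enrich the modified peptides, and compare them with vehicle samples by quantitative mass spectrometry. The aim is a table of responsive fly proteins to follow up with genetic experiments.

1. Treat induction as unconfirmed. Brief sulfide pulses measurably increase almost no sites in HEK293 cells, and site responses in fly cells aren't established.
2. Pilot Na₂S against vehicle in your S2 assay. Laboratories' results disagree for unknown reasons, with total persulfidation rising in several other cell types after 1 to 24 hours.
3. Include Na₂S₄ as a positive control, because 200 μM for 30 minutes raises nearly every quantified HEK293 site.
4. If neither donor works, troubleshoot the assay. If only polysulfide works, try other sulfide doses and times. If Na₂S raises the signal, start profiling.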